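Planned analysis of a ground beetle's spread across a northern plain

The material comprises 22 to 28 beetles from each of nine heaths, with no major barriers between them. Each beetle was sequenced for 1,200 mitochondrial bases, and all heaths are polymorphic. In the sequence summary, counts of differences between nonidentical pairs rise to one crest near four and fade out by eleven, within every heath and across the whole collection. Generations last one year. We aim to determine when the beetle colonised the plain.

A single spatial expansion fit can mislead when pairwise differences form two nonzero peaks. It may then pass its test while τ follows whichever peak dominates a sample. Here, every heath and the pooled collection show the same lone crest, with nothing further out. There is no second peak for the fit to overlook, so we will use the standard analysis without simulating successive expansions.

1. We will fit Arlequin's spatial expansion model separately to all nine heaths. Each qualifies because it is variable and has more than ten sequences.

2. We will run 1,000 parametric bootstrap replicates per heath to obtain a 95% interval for τ and to test fit using the sum of squared deviations.

3. We will present observed and expected curves together. An excess of identical pairs is compatible with the model, which allows a peak at zero from recent local ancestry. Any heath at which the model is rejected will be reported without a date.

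4. Where the fit is adequate, we will accept τ and convert it as years = τ × g/(2μL). With a generation time g of one year and a length L of 1,200 bases, this becomes τ/(2,400μ), where μ is the mutation rate per site per generation. The bootstrap limits will be converted in the same way.

5. We will repeat the conversion over the plausible rates for this gene region in beetles. Any rate quoted as divergence between two lineages will first be halved. Rate choice deserves particular care because halving μ doubles every date.

6. We will tabulate each heath's estimate and interval, and state the overall range across heaths and rates.

The result will be reported as the age of a single expansion recorded in the maternal lineage. Because it comes from one locus, nuclear markers would provide a useful independent check.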